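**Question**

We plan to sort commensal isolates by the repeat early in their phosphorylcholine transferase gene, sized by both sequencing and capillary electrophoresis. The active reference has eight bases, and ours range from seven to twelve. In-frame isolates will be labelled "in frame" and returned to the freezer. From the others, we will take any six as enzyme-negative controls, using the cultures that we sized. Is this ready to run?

**Best answer**

Repeats can slip during regrowth, but you are using the cultures that you measured.

Sorting by apparent intactness can overrate function, because intact things may still fail at their jobs. A designed protein, for instance, can be folded and heat-stable while barely binding its target. In your enzyme, an eleven-base tract preserves the frame, yet its extra glycine abolishes detectable modification.

That causes harm only when someone relies on an in-frame isolate being active. You may well have inactive ones, but they all go back into the freezer. Your controls come from the early frameshifts, which cannot make the complete enzyme, and overlooking other negatives costs you nothing.

Go ahead as written. Pick six with seven, nine, ten or twelve bases, and leave the in-frame isolates unassayed.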